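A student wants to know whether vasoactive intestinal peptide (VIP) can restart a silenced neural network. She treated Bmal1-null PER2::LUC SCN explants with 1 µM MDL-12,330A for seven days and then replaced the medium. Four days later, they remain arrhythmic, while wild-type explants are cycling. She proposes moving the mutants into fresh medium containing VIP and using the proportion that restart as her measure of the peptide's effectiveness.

**1. The VIP transfer is also the second washout. Why does that matter?**

After prolonged MDL-12,330A, these mutants usually restart only at the second change, unlike wild types. VIP could receive undeserved credit.

**2. What should she do first?**

She should transfer them into fresh medium without drug or peptide and record for at least a week. Evidence for this delayed recovery is limited, so she should count restarts after each change.

**3. How can she then test VIP?**

She should randomize any still-arrhythmic explants to VIP or vehicle, with identical transfers, and compare recovery.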